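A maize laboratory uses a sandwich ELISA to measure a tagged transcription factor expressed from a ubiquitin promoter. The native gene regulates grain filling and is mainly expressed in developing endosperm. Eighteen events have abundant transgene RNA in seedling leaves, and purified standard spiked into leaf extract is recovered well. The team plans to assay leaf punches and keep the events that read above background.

**Screening leaf punches is routine, so why could it reject useful events here?**

The promoter ensures transcription, but protein survival can vary among organs. Leaves may destroy this factor almost as soon as they make it. Good spike recovery shows that the ELISA works in extract, and says nothing about losses before sampling.

**What should go into the wells?**

Start with developing endosperm at the stage of peak native expression. Assay it alongside leaves from a few events, with nontransgenic blanks and spike checks for both tissues. Then compare all events at one stage in whichever tissue gives dependable signal. This pilot matters because the sampling rule rests on sparse evidence and may not fit every protein.

**How can the team investigate a leaf reading at background?**

They should divide living leaf protoplasts from that event between 50 µM MG132 and DMSO alone, then assay extracts at zero, two and four hours. Signal rising only with MG132 suggests disposal by the proteasome. The event should stay in the collection until its endosperm has been tested.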